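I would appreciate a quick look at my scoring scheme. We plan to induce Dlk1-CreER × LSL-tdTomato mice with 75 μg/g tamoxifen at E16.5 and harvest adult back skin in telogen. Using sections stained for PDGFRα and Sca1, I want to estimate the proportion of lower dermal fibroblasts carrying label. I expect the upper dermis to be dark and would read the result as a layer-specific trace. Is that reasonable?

Yes, it is. The trace that spreads across layers in adult back skin is Lrig1-CreER after efficient E16.5 induction, where label extends into the dermal sheath, reticular dermis and adipocyte layer. Your driver is Dlk1-CreER, and with your dose and timing its label stays in the lower dermis of adult telogen skin.

Locate the lower dermis by anatomy and Sca1 staining. In each mouse, divide its tdTomato+ PDGFRα+ cells by all its PDGFRα+ cells. Average across animals and report the result as a lower dermal trace, just as you intended.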